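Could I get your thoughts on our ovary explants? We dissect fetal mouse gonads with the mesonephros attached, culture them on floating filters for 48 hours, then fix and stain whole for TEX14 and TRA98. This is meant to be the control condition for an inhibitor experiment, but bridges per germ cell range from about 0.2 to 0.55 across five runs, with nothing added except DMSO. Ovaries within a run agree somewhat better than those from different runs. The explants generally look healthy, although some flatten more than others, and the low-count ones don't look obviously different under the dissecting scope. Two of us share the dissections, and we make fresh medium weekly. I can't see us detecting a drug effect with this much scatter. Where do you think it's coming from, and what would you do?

My best bet is embryo age at dissection. Bridge counts change with stage, and nominally identical litters can differ by half a day or more, which fits the better agreement within runs. TEX14 can add to this, because it builds up on existing bridges between about E12.5 and E14.5, so younger or slower explants may score low even with just as many bridges.

- To control stage, use short mating windows and stage each embryo by limb morphology, or tail somites if young enough. Fix a few ovaries at dissection to see whether the scatter precedes culture. Timing may differ in culture, so add RACGAP1, which also labels young bridges. If its rings between germ cells hold steady while TEX14 varies, count those and score TEX14 separately as maturity.
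- Detection comes next, since flattening changes antibody penetration and imaging depth. Plot bridges per cell against depth in your existing stacks. If counts fall off, extend the primary incubation to two or three days, clear the tissue and score a fixed depth range.
- Handling and medium are less likely. Sort results by dissector and medium age, then standardize the mesonephros trim, medium volume, serum lot and DMSO (0.1% or less).

Start by recounting the highest and lowest runs blind, recording bridges and germ cells separately to see which is moving.

For the inhibitor, give one ovary from each embryo drug and the other DMSO, with the same person dissecting both, then stain them together and analyze the paired differences. That cancels most stage and run variation. Try five or six DMSO-only pairs first to estimate the sample size you need. If even those disagree, switch to scoring cryosections.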